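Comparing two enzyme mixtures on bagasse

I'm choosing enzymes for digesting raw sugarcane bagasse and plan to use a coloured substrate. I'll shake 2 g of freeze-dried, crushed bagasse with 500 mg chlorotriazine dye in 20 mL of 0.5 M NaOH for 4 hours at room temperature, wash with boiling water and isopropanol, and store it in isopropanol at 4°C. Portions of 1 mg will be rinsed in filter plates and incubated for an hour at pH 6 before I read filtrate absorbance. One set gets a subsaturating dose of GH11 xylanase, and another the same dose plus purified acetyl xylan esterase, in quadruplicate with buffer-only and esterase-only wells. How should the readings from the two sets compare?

In raw bagasse, acetyl groups on the xylan backbone obstruct GH11 xylanases, which need stretches of unsubstituted xylose. An acetyl xylan esterase would normally open more sites and increase digestion. Your comparison therefore depends on those acetyl groups surviving the dyeing step.

They are esters, and four hours in 0.5 M NaOH is ample to saponify them, even at room temperature. At roughly 3% acetyl by weight, 2 g of bagasse holds about 1.4 mmol, against 10 mmol of hydroxide. The alkali stays in excess even allowing for the dye and other acidic groups. Some esters might persist deep inside coarse particles, but alkali swells the wall and penetrates far better than a protein, so the dyed xylan your enzymes can reach should be essentially deacetylated. The washes then remove the acetate. The treatment will also cleave ferulate esters and extract some lignin and hemicellulose, leaving you with alkali-pretreated bagasse.

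Your controls would not reveal this. Buffer-only and esterase-only wells should both read low whether or not acetyl groups remain, because removing them releases little dyed material by itself. The subsaturating xylanase dose leaves room to see a boost, but the esterase has almost nothing left to act on.

I would expect the two sets to give about the same absorbance, both above the blanks. That would not mean the esterase is useless on raw bagasse. To choose your mixture, run the same enzyme comparison on milled, undyed bagasse that has never been exposed to alkali, allowing a longer incubation, and measure reducing sugars or xylo-oligosaccharides along with released acetate. You can confirm the loss by saponifying samples of raw and dyed material and comparing the acetate each yields.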